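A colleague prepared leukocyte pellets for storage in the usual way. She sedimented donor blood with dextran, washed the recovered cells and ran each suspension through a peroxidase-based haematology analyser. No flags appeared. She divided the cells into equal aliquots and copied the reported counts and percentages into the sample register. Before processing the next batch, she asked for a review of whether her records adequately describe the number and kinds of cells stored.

Her totals can stand if they came from the baso channel, but the percentages need replacing. Neutrophils release myeloperoxidase during even gentle isolation. They then stain less strongly, and some are classified as monocytes, with or without a flag. Because neutrophils are so much more numerous, misplacing a tenth of them can double the apparent monocytes. The baso channel relies on nuclear features and escapes this effect.

The next batch should proceed as follows.

1. Obtain a count and differential from whole blood before any additions, and enter them as donor values.
2. Isolate gently, keeping the timing constant and the spins few.
3. Read the suspension's baso total and disregard its automated differential. Divide the desired cell number by this concentration to get the aliquot volume.
4. Establish composition from a stained cytospin or flow cytometry with lineage markers. Choose flow when monocytes matter, since a 400-cell count leaves about ±2.3 percentage points of uncertainty on a 6% fraction.
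5. Multiply every fraction by the cells per pellet, and note the method in the register.

Whole-blood fractions would be cheaper, but they assume that all cell types are recovered equally. She should rely on them only after confirming agreement with cytospin or flow results in her first donors, and never for density-separated fractions.

The evidence rests on one laboratory's work and supplies no error rate, so she should inspect her own plots. Degranulation moves the neutrophil cloud left of its whole-blood position on the peroxidase plot, leaving the baso pattern unchanged. The baso polymorphonuclear fraction should roughly equal the true neutrophils plus eosinophils, although that channel cannot distinguish monocytes from lymphocytes.

If the pellets are used for lysosomal assays, she should expect some enzyme loss and interpret activities alongside the differential. She should normalise to leukocyte number, because leftover red cells contribute most of the protein.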